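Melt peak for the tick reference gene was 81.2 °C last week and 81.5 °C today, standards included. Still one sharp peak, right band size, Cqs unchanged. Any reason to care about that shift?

No, a 0.3 °C shift between runs is normal. The standards moved along with the samples, which points to a small difference affecting the whole run, such as salt or dye concentration in that day's mix, or the instrument's temperature reading. One sharp peak, the right band size and unchanged Cqs all say you're amplifying the same product just as well as before.

Carry on and use both sets of data. Judge each sample's melt against the standards on its own plate, and if your software calls peaks from a fixed window, allow about 0.5 °C either side so that it doesn't flag good wells. I'd only look again if samples started melting a degree or so away from the standards on the same plate, or a shoulder or second peak appeared.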